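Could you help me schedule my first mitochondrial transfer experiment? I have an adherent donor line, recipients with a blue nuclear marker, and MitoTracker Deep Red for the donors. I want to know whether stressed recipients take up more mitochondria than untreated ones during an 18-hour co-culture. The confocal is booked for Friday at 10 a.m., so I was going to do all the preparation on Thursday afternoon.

Begin on Wednesday, because your donors need a day between staining and mixing. Freshly stained cells lose dye however well you rinse them, and recipients that absorb it look as though they have acquired mitochondria.

On Wednesday at about 2 p.m., give the attached donors 100 nM dye in complete medium for 20 minutes at 37°C. Follow with a thorough PBS rinse and five medium washes, then leave them in dye-free medium for 24 hours. Protect that wait above everything else.

On Thursday at 3 p.m., remove the medium, rinse, trypsinize, neutralize and centrifuge. Wash twice in 10 mL medium and mix 1:1 at 4 p.m. Also place some of those donors in 0.4 µm inserts above both stressed and untreated recipients.

On Friday, recipients under the inserts should look like those given unstained donors. This check matters because the timing has support from only a few cell types. In the mixed wells, score discrete internal mitochondria, since a uniformly glowing network suggests free dye. Confirm any stress effect with a genetically encoded mitochondrial label.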